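Until enough time has passed, a slow response is indistinguishable from no response. Dissected fly brains, for example, switch on activity genes within an hour when driven by light. With high potassium they need about ninety minutes, for unknown reasons, so the customary harvest yields mostly stress genes and suggests that stimulation failed.

Morpholinos, synthetic molecules that redirect RNA splicing, set a similar trap. They work within days in a sheet of cells, but can take weeks to build their effect in cultured retinal tissue, possibly through gradual entry and RNA turnover. What the cases share is a readout time inherited from something quicker.

**Exercise.**

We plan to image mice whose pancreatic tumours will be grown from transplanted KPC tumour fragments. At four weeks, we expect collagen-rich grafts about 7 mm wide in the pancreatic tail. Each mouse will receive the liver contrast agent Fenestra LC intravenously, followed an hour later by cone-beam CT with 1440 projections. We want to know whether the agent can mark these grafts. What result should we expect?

**Solution.** An unfamiliar and probably poorly accessible target is being assessed once, and soon. That tends to understate what it can eventually do. The graft is our counterpart of the retinal tissue, and the scan is the premature harvest. Expect mainly vessels and probably a dull graft, which could prompt us to reject a workable agent.

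In spontaneous KPC tumours, Fenestra LC gives patchy enhancement by 24 hours, locally as strong as in liver, and remains detectable at six days. The evidence is sparse and the means of retention unknown, so similar behaviour in grafts is only a suspicion. To settle it, give the supplier's dose to a few mice with ultrasound-confirmed grafts and scan at both one and 24 hours. Then scan each excised graft alongside liver, spleen and kidney. If delayed uptake occurs, parts of the graft should be clearly brighter than kidney.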